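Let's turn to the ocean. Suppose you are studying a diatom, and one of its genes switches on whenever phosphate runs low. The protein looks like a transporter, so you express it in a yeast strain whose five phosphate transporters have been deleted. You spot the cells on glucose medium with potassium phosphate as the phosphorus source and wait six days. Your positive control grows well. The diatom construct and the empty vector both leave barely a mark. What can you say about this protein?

Writing "inactive" would confuse importing too little phosphate with importing none. Your plate asked one foreign protein to feed an entire cell, and a weak transporter may fail that test.

So give the yeast a basic ration of organic phosphorus, 1 mM glycerol-3-phosphate. Use it in the preculture, then wash the cells and starve them of phosphorus for four hours. Spot dilutions on two series of plates, both containing 0, 0.1, 1 and 10 mM phosphate, with the ration added to just one series. Read that series around day three, and give the other up to six days.

Remember that the empty vector gets fed too. You are looking for the diatom construct to outgrow it on the same plate, in a way that depends on phosphate. That suggests weak transport. An equal lead with no phosphate added does not.

Experience with this approach covers only a few proteins, so check a positive by radiolabeled phosphate uptake. And to learn what the protein does at sea, you must go back to the diatom.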